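A cellulose solution can still pour while full of crosslinked polymer specks. I've been reading how adding water traps them in the cellulose, where they survive washing and inflate the infrared estimate of grafted polymer. The band reports all the polymer, attached or loose. Whenever a detector can't tell two sources apart, assigning its whole response to one makes that source look too large.

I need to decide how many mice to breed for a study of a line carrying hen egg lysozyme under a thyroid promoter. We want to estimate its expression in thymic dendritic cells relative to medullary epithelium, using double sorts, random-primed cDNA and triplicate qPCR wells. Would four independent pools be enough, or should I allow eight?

Sense RNA corresponds to the grafted polymer, and antisense, if present, to the specks. Both would yield the same amplicon. Eight pools could just give me a tighter estimate of an inflated dendritic cell value. And whereas specks can be spun out, sorting can't separate strands within one cell, so I must distinguish them during copying.

For this line it's only a suspicion. Among ovalbumin transgenics, RIP-mOVA gives ordinary qPCR signal in several thymic subsets, including dendritic cells, possibly through antisense transcription. RIP-OVAhi uses the same promoter and gives it only in mature medullary epithelium. Each line needs its own test.

I'll run a pilot first, dividing each population's RNA among reverse transcriptions with the reverse primer (sense), the forward primer (antisense) and no primer (background). Standard curves should show how much is sense. I'll then set mouse numbers from the variation in sense copies between pilot pools.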